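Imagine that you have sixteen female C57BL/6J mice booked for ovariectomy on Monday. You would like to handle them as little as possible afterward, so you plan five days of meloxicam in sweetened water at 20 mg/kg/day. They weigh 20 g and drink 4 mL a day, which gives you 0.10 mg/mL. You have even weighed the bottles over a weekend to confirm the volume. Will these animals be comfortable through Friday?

Think about one of them at five in the afternoon. The lights came on at seven, and she has mostly slept since then. How much of last night's drug is left? Take one half and raise it to the power of elapsed time divided by half-life. For meloxicam in a mouse, that is ten hours divided by 2.3, and you get about five percent. Unless she has drunk a fair amount since morning, she is probably below the estimated therapeutic range. Your bottle weights will still look perfect.

Does she hurt? We cannot be certain, because that range comes from dogs and cats, and effects in tissue may linger. You would need late-day blood samples and pain assessments to find out.

Now, some of you want to double the concentration. Please don't. Five days at the original dose can already cause intestinal injury and even peritonitis, and females tend to become sicker. Go to your veterinarian before Monday and change the drug or route. Consider carprofen in the water, confirm that it works for ovariectomy, and arrange separate cover for the operation and early recovery.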